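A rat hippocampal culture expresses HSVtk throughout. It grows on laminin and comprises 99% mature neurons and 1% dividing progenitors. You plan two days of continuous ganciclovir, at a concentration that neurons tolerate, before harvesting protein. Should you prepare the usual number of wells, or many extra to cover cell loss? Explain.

Model answer: Prolonged killing of dividing cells can reach far beyond the fraction initially dividing, provided that survivors respond to losses by dividing themselves. This is probably why high-dose ventricular infusion in NG2-HSVtk rats can eliminate over 99% of hippocampal NG2 glia in two days, although under 1% divide at rest. Other labs' results are mixed, so that figure needs checking wherever it is used.

Here, however, the survivors are mature neurons, which have permanently left the cell cycle. Losing a neighbour cannot make them divide, so the vulnerable pool is confined to the progenitors. Prepare the usual number of wells, allow for losing roughly 1% of the starting cells, and harvest at two days.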